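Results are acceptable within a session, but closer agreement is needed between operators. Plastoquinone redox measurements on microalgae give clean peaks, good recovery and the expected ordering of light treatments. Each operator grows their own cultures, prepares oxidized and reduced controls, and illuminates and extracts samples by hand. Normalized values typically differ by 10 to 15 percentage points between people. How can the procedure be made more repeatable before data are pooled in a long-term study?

I would first standardize the step from illumination to quenching, ideally with a simple fixed rig. The pool can change redox state within a second or so, making small differences in shading and transfer time the likeliest source of operator bias.

- Fix the geometry and timing. Mount the lamp and sample holder, put the light on a timer, and measure irradiance at the sample position. Deliver cold solvent from a dispenser with the light still on. If people still differ, a timer-triggered injector removes their reaction time, though you should recheck recovery after changing the quench.
- Standardize the controls and run them in triplicate. If the endpoints are 0.30 apart, an error of just 0.03 in one can move a normalized result by about 10 points. Start with 10 minutes of far-red and 30 seconds at about 2000 µmol photons per square metre per second, and confirm that brighter light changes neither.
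- Match the cultures. Use the same medium, CO2 supply, growth phase, time of day and chlorophyll loading per sample. A shared turbidostat is worthwhile if culture variation dominates.
- Fix the delay before injection. Keep extracts cold and dark, and aim for 15 minutes or less, because plastoquinol oxidizes on standing.

Before building anything, have everyone process the same culture on one day, with three to five replicates each, and let one person run the HPLC. Repeat on two more days. If the disagreement disappears, concentrate on culturing. If raw sample fractions agree but normalized values do not, fix the controls. If raw fractions differ, focus on illumination and quenching. Filming each person on a phone often reveals differences that the written protocol misses.

Set an acceptance limit beforehand, such as agreement within 5 points, and repeat the comparison quarterly and for newcomers. Keep raw fractions and control values alongside normalized results. Agree that nobody caps or discards values above 100%, since in Chlamydomonas minutes of light can reduce more plastoquinone than the brief control does, probably through exchange with storage pools. Finally, spread every treatment across operators and include operator and session in the analysis, so any remaining offset cannot masquerade as biology.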